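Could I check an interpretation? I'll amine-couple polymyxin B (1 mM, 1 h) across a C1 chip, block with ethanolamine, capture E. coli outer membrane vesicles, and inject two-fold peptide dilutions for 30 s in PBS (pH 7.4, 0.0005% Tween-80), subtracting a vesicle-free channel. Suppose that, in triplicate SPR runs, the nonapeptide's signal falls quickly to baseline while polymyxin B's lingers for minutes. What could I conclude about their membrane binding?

Let's follow the peptide from the tube to the trace. Some may be lost to plastic and tubing, which would shift the concentration axis but would hardly create a minutes-long difference in dissociation. What reaches the flow cell can bind either the vesicles or the chip. These peptides are cationic and C1 carries carboxyl groups, so chip binding is plausible, and vesicles covering part of the surface make the reference slightly imperfect. However, C1 has no dextran layer, and coupling polymyxin and ethanolamine reduces its negative charge. To explain our result, the chip would have to retain polymyxin B for minutes preferentially in the vesicle channel. The more exposed reference should, if anything, bind more and shrink that signal. We can see how much in its raw trace.

Next, the peptide reaches lipopolysaccharide, where it might compete with the tethers and release vesicles. Lost vesicle mass could then hide retained nonapeptide. But each vesicle is held by many contacts, and loss would have to cancel retention almost exactly across the dilutions. We would expect stripping to push the trace below baseline, so a clean return argues against it.

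Finally, buffer carries the peptide away, although some may rebind before escaping. That can lengthen the tail, so its decay need not be a molecular off-rate. Both peptides are similar in size and meet the same surface, though, so much greater retention still requires a different membrane interaction.

We can conclude that both peptides bind these vesicles, with the nonapeptide binding transiently and polymyxin B forming a much longer-lived association. This fits initial electrostatic binding followed by hydrophobic stabilisation through the fatty acyl tail that the nonapeptide lacks. Since it also lacks one charged diaminobutyrate residue, we should attribute the difference to that whole N-terminal segment. We can report apparent dissociation half-times, treating insertion as a plausible mechanism that SPR does not directly demonstrate.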